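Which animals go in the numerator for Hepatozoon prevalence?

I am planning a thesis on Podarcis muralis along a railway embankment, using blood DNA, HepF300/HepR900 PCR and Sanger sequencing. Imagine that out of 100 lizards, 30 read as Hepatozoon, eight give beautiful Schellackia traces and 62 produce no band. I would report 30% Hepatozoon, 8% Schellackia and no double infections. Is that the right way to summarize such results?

Best answer: No, because the eight Schellackia lizards could have Hepatozoon as well. A co-infected Podarcis can give a spotless trace of the eimeriorinid alone. This rests on only a few animals, so there is no correction factor to apply. Score all eight as "eimeriorinid present, Hepatozoon undetermined". Your hypothetical detected prevalence would stand at 30–38% until you retest them.

Run those extracts by melt-curve qPCR with JM4_F/JM5_R, including a blank and a known Hepatozoon positive. Look for the peak near 81°C that matches your own Hepatozoon standard, since Schellackia alone could produce an amplification curve. That peak makes the animal co-infected. Verify any additional peak, roughly 1–2.5°C higher, by sequencing. If the controls work and you get no Hepatozoon peak or sequence, record "not detected".

The 62 bandless lizards could change your figure even more. Expect this PCR to miss about a quarter of the Hepatozoon infections that qPCR detects. Screen all 100 by qPCR, put every Hepatozoon-positive animal in the numerator, and add any unresolved ones to obtain the upper figure.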